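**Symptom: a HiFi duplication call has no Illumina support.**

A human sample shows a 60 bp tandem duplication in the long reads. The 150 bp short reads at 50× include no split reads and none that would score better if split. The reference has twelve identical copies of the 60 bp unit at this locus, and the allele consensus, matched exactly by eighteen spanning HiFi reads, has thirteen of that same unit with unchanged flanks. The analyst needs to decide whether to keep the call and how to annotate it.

**Cause.** The extra copy creates no sequence that a single short read can distinguish from the reference.

Missing support often needs more investigation than this. When copies differ, or the join adds new sequence, a junction can be distinctive and still go unseen because few correctly sequenced reads cross it. Such cases call for measuring both distinctiveness and error-free junction coverage.

Here the verified allele already answers the question. The reference array is 720 bp of perfect repeats, far longer than a read, and the added unit is the same as the rest. Every 150 bp stretch of the longer allele therefore also occurs in the reference. Even a perfect read aligns end to end and gains nothing from splitting, so counting clean junction reads would not change the explanation.

**Action.** Keep the call on the strength of the spanning long reads, subject to your normal filters. Annotate it as a one-unit gain in a perfect tandem array that cannot yield split-read evidence at this read length. Take the genotype from HiFi, and do not order more Illumina depth to look for the junction.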